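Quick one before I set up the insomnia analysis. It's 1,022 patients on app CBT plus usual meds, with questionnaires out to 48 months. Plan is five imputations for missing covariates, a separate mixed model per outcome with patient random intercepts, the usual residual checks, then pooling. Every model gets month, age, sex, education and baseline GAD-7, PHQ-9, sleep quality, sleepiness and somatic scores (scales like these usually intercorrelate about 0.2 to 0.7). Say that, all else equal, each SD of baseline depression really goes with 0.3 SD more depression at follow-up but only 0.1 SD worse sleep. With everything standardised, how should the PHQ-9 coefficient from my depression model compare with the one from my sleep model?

The overlap between GAD-7 and PHQ-9 could make the coefficients less precise, but it doesn't bias them. Correlations up to 0.7 suggest variance inflation of roughly two to three, which with 1,022 patients gives standard errors of roughly 0.03 to 0.05. You would need near redundancy among the scales, or very heavy dropout, to obscure a gap of 0.2.

The two models share patients and predictors, but one thing doesn't cancel between them: baseline PHQ-9 is itself a measurement of the depression outcome. If month zero also appeared among the outcome rows, the score would partly predict itself, inflating that coefficient specifically. Using only follow-up visits as outcomes avoids this. The ordinary persistence of depression is already part of your 0.3.

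Expect about 0.3 in the depression model and 0.1 in the sleep model, so roughly three times larger for depression. Both will be positive if higher sleep scores mean worse sleep. The difference should be clear, although the ratio will be noisy because its denominator is small. Each coefficient is an adjusted association averaged over follow-up, in SDs of its own outcome.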